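To detect seeds of the Parkinson's protein α-synuclein in mouse brain, researchers add extracts to dividing reporter cells and look for fluorescent clumps. Extracts from brains full of aggregates can nevertheless score negative, possibly because slowly growing clumps cannot keep pace with cell division.

I mention this, dear student, because any test that needs the first event to develop into something larger will overlook cases where it doesn't. Now to your project.

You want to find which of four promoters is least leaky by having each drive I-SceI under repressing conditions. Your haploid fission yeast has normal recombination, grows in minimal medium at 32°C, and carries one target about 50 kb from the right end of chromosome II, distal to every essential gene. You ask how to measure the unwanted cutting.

Poor growth is the tempting measure, but it requires a cut to develop into lasting harm, and so misses every cut that heals. The break corresponds to the seed and sickness to the clump. A leaky promoter could pass as tight. Unlike a slow clump, though, healing leaves a permanent trace that you can score.

Almost every cell can survive a break here, even in unique sequence without a donor. It sheds the tip and loses about 19 kb inward, until a repeat recombines and furnishes a new end.

Put a marker between target and telomere, and start from verified marker-positive cells. Grow each strain for equal generations without selecting for it, plate under repression, and replica-plate. Compare marker loss with an inactive-enzyme control, since your uninduced cultures are the experiment. Confirm losses by PCR, because subtelomeric markers can be silenced, and validate the score against directly measured cutting in an induced culture before ranking promoters.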